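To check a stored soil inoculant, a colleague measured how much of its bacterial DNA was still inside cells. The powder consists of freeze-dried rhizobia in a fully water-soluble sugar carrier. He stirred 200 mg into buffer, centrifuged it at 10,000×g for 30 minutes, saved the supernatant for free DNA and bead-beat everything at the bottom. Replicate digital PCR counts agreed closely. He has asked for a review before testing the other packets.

The usual approach is to bead-beat everything that settles, and its weakness is that insoluble particles can remove more DNA from the yield than their attached cells bring. This can happen with just 200 mg of sediment. It is not seen consistently across laboratories, so a particulate sample calls for checking whole-cell spike recovery with and without its solids.

His carrier, though, is soluble sugar. It dissolves before the spin, leaving a bacterial pellet with no carrier particles to bind DNA or shelter cells. A preliminary slow spin would have no matrix to remove and might discard bacterial aggregates. His procedure is appropriate as it stands.

He should dissolve and centrifuge the other samples identically, lyse each complete pellet, and purify each supernatant without lysis. An extraction blank and a dilution check for inhibition remain sensible. For either fraction, copies per gram equal copies per µL of eluate × elution volume in µL ÷ 0.2 g. The intracellular share of recovered DNA is the pellet value divided by the sum of both values.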